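A hasty reader of reporter counts from injured zebrafish retina would underestimate its macrophages. Many cells with macrophage shape lack the fluorescent reporter, possibly because they have just arrived or have reduced its expression. A general white blood cell stain reveals them.

Likewise, selecting the brain's microglia by their surface marker CD11b can miss a subset in mice whose microglia lack the actin regulator Arp2/3. Why the marker falls is unknown, but an independent stain still finds the cells. In each case, a missing label can be mistaken for a missing cell.

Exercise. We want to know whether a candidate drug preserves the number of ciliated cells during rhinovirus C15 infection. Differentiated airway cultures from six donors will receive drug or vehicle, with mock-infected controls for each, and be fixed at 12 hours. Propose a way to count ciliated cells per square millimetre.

Solution. Cilia correspond to the reporter and to CD11b, since they advertise an identity that may outlast them. A count of cilia could exaggerate cell loss, and a drug that merely preserved cilia would appear to save cells. We need an equivalent of the independent stain.

Experience with this virus supplies one. By 12 hours, ciliated cells can lose their apical acetylated α-tubulin but remain positive for the nuclear factor FOXJ1. Co-stain both with nuclei and viral double-stranded RNA, setting thresholds on donor-matched mocks. Count FOXJ1-positive nuclei per area, and report the tufted fraction as a separate outcome. Evidence from other laboratories is mixed, so check whether infection lowers that fraction in your cultures, and confirm in both treatment groups that tufted infected cells still express FOXJ1.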